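Living things bring their past to your bench, however carefully you standardise the procedure. Take wheat. Freeze its leaves, measure their fluorescence, and you can estimate which varieties will survive winter. But late-winter leaves give better estimates than newly hardened ones, perhaps because real frosts have altered their membranes.

Or take diatoms, microscopic algae that can receive DNA from bacteria. Match the cell numbers and mating plates, and you still get more colonies from those raised earlier with a dash of bacterial broth, possibly a nutritional effect. Both outcomes hinge on the time before the procedure.

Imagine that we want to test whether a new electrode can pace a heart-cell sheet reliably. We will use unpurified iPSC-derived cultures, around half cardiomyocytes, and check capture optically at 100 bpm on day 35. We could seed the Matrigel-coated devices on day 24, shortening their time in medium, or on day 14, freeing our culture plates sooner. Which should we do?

Seeding is our procedure, and the days in the first plate are our version of the weather or the broth. Don't borrow the wheat's remedy of waiting, though, because these cases share only a pattern. Our cultures tend to get worse at rebuilding a connected sheet at about day 20, and we don't know why. Seed on day 24, and missed beats could make you reject a good electrode.

Take day 14. The cells will be 35 days old either way, but their age at dissociation matters in its own right. Move them during days 12-18, once they beat together, and use the same day for every device. Then let them mature on the electrode, for at least ten days and in this case 21, before you map.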